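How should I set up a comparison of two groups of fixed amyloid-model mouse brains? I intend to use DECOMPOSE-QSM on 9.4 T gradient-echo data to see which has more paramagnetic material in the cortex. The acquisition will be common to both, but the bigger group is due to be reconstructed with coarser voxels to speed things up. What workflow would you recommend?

Put both groups at one voxel size first. In this tissue, downsampling and reprocessing raises the mean paramagnetic component while lowering diamagnetic magnitude, so your coarser group could look richer in iron with no biological difference.

Crop the finer group's k-space to the coarser matrix, keeping the field of view. Run identical phase unwrapping, background removal, inversion and decomposition on everything, since averaging finished maps skips those stages. To see how large the shift is, compare identical regions in one brain before and after cropping. Base the group test on the matched maps.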